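An assay reports only those molecules that are in the place where they can act. Cultured locust neurons, for example, take up several common calcium dyes but soon expel them or pack them into internal compartments. The dye no longer follows calcium in the cytosol, and healthy cells appear unresponsive. Supplying a molecule does not establish its whereabouts, as the following case illustrates.

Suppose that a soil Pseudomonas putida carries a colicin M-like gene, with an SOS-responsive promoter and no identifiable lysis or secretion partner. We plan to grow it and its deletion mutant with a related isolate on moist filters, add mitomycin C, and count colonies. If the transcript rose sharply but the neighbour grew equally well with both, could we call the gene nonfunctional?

Here too, only supply has been verified. The bacteriocin corresponds to the dye, and the space outside the producer to the cytosol. The mechanisms differ, since the dye is removed from its workplace while this protein may never arrive, so the remedy would be release. Without it, a sound gene could be written off.

In P. syringae, inducing syringacin M gives no suppression, probably because it stays in the cells, but drying an established mixture frees it and suppression follows regrowth. For P. putida this is only a suspicion. To test it, grow both mixtures for 16 hours, dry for 4 hours at 33% humidity, and regrow unrinsed on fresh medium until hour 48. Also immunoblot cell-free washes for a tagged version of the protein, which should be more plentiful from dried than undried filters if drying releases it.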